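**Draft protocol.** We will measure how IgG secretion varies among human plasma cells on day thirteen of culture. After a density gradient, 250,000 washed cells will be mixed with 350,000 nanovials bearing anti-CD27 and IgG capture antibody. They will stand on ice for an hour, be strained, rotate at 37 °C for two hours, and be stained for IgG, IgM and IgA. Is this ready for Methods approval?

**Comments.** During the cold hour, every source has access to every collector. Whenever released material can circulate and become fixed elsewhere, its final location exaggerates where the sources are. PET cell tracking suffers from this when radiometal from dead cells accumulates in bone and is mistaken for cells that migrated there.

Here the circulating material is IgG, which plasma cells still release in small amounts when chilled. It binds the nanovials of non-secretors and survives washing, so you would count too many secretors. Separately, two warm hours can saturate the nanovials of good secretors. With the bottom raised and the top flattened, the population would look falsely uniform. Please revise as follows.

1. Add unconjugated soluble anti-IgG to the chilled cells at 25 µg/mL before mixing them with nanovials.
2. After loading, rinse twice on a 20 µm strainer with 1 mL of cold buffer to remove the blocker.
3. Rotate in warm, blocker-free medium for 30 minutes, then stain on ice.
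4. Check that nanovials holding IgM or IgA cells show little IgG compared with the bright population.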